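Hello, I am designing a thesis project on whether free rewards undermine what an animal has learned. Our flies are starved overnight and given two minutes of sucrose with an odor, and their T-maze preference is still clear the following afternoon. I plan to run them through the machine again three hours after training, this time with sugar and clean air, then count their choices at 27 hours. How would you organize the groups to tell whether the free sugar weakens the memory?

Move the free sugar out of the machine first, because that matters more than any choice of groups. Flies given sucrose in maze tubes keep their preference, whereas those given it in housing-type vials lose some or occasionally all of it.

Make copies of your starvation vials, using 3 ml of 1% agar in a 25 ml vial, and line them with dried sucrose paper. Leave them unscented, since an unfamiliar odor preserves the original memory. At your three-hour mark, tip flies in for five minutes, then keep them on plain agar until testing.

Run three comparison groups. One gets plain paper in parallel, one gets five minutes of normal food, and one gets sucrose three hours before training. All three should remember, which argues against handling or fullness as explanations.

Divide the rewarded-minus-unrewarded count by the total, average reciprocal odor assignments, and gather ten or more such averages per group. Only one laboratory's work supports the vial requirement, so check it with a maze-fed group if you can. In the thesis, claim weakened expression rather than erasure.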